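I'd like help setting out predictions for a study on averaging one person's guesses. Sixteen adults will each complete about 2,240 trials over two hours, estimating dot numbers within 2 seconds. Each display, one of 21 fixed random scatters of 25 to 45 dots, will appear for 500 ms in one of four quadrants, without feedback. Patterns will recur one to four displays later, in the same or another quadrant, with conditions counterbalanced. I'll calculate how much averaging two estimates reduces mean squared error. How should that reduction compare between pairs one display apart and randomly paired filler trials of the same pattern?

Averaging cancels only the error that two estimates do not share. A person's consistent bias for a pattern survives, while trial-to-trial noise shrinks. If that noise has variance V and correlation r between estimates, averaging reduces mean squared error by V(1 − r)/2.

Estimates made close together tend to share noise, because attention and the internal number scale drift, and each judgement pulls on the next. Randomly paired fillers are usually far apart, so their noise should be nearly independent.

Might people simply recognise a pattern and repeat their answer? That would require identifying one of 21 similar, dense scatters from half-second glimpses, often in different quadrants, which is unlikely to happen often. Any habitual answer learned for a pattern would also affect the fillers equally.

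Predict that averaging helps in both cases, but less for pairs one display apart. As a rough illustration, a correlation of 0.2 would remove 40% of the noise variance, against about 50% for random pairs. Both percentage reductions in total error will be smaller, because bias remains.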